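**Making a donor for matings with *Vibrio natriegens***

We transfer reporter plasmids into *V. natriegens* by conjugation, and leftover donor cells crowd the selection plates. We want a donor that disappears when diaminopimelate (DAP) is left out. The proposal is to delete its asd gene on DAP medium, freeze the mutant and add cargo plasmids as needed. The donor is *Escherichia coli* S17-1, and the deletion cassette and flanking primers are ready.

Rejecting this proposal would confuse the recipient with the strain being edited. A complementing gene is needed beforehand when abolishing DAP synthesis in *V. natriegens*, which supplied DAP apparently cannot rescue. Here the deletion is in *E. coli*, where rescue is well established, so proceed normally.

1. Delete asd with DAP in the recovery broth and plates, because mutants need it for their walls.
2. Confirm by flanking PCR and failure to grow without DAP, since counterselection depends on this.
3. Supply DAP during mating, then omit it to eliminate the donor.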